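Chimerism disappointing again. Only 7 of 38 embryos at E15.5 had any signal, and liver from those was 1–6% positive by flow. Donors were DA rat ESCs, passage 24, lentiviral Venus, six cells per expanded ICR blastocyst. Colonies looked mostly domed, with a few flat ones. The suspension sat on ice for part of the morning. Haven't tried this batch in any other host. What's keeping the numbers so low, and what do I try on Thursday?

My best bet is a middling cell batch, made to look worse by scoring liver. At E15.5 the liver is largely blood cells, where rat cells compete poorly in a mouse, so 1–6% is unsurprising and other organs may be much higher. The number to improve is 7 of 38.

Passage 24 is not necessarily too old, but rat ESCs readily become aneuploid, and flat colonies suggest some differentiation. Thaw your earliest vial now if it has time for a passage before Thursday. Otherwise, pick domed colonies onto fresh feeders in fresh 2i/LIF. If flattening persists, try reducing CHIR99021 from 3 to about 1 µM, since too much differentiates rat cells. Count 20 spreads, and replace the batch if fewer than about 70% have 42 chromosomes.

Next come host stage and handling. Expanded blastocysts give donor cells less time to integrate, so on Thursday inject 8 to 10 small, round, bright cells into early blastocysts, placing them against the inner cell mass. If you can get eight-cell embryos, add a group with 4 to 6 cells each. Going much higher tends to cost you fetuses. The ice is probably a minor factor, but prepare a fresh, feeder-depleted suspension every hour or so.

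You may also be losing your best chimeras before you look, since mouse embryos with a high rat contribution tend to die by about E14.5. The cutoff is approximate, so collect Thursday's litters at E13.5 and count resorptions. Few resorptions in your last round would argue against this cause.

Lentiviral silencing could also be hiding donor cells. Run the culture through the cytometer beforehand and sort it if less than about 90% is Venus positive. Silencing can also follow differentiation, so try rat-specific qPCR on any leftover negative tissue. At the next harvest, stain liver for rat and mouse CD45, and score tail, lung, heart and skin too.

For a quick answer, keep ten injected embryos in culture overnight. If Venus cells vanish or sit outside the inner cell mass, suspect the cells or handling. If they integrate but fetal numbers stay low, test the batch in rat blastocysts. Poor contribution there means changing lines, while good contribution points to the species barrier.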